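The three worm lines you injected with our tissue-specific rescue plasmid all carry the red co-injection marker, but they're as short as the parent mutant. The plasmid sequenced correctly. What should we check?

My best bet is that the promoter isn't supplying enough product in the right place or at the right stage. The red marker shows that an array formed, but not that your gene is expressed.

First, measure about 30 red animals and 30 non-red siblings per line alongside wild type, all 24 hours after mid-L4, since partial rescue is easy to miss by eye. If there is still no difference, consider these causes in order:

1. The promoter or tissue may be wrong. For DBL-1 pathway receptors and Smads, body length depends mainly on the hypodermis, so try elt-3 or vha-7. The collagen promoters rol-6 and dpy-7 can fail to rescue a Smad despite being active there, perhaps because they cycle with the molts. This varies between labs, so if you used one, compare it directly with elt-3. If you targeted another tissue, this could be a true negative, although you need evidence of expression to claim it. Before excluding a tissue, also test whether your construct adds rescue alongside a second tissue's, such as hypodermis with pharynx.

2. The design may be faulty, since sequencing only confirms that the plasmid matches its map. Check the isoform, start codon, reading frame and 3' UTR. Add a synthetic intron to an intronless cDNA, and remove any untested tag.

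3. The dose may be wrong, or the arrays silenced. Try the plasmid at 5 and 25 ng/µl, with carrier DNA to 100 ng/µl. It is unlikely to be missing from all three arrays, but PCR across the promoter and cDNA junction will tell you in an afternoon.

4. The strain may resist rescue because of a dominant-negative allele or a second mutation. Confirm the genotype, check whether heterozygotes are short, and outcross or use a recessive null.

The quickest way to separate these is to inject two constructs in parallel, with your cDNA under its native promoter and under the tissue promoter, each followed by SL2::GFP to report expression without tagging the protein. If only the native version rescues, the promoter or tissue is responsible, and the GFP pattern across stages should help tell you which. If neither does, fall back on a genomic fragment or fosmid. Rescue with that points to the cDNA design, while failure points to the strain.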